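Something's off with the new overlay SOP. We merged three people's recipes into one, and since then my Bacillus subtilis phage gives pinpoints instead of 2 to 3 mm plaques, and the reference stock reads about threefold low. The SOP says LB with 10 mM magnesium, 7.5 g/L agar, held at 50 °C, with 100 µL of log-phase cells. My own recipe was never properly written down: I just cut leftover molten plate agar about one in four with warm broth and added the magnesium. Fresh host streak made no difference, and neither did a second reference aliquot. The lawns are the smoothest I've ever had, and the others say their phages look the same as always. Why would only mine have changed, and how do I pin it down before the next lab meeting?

The likeliest cause is that your top agar has doubled in strength. Plate agar is usually 15 g/L, so your one in four dilution gave about 3.75 g/L, against 7.5 g/L now. A stiffer gel slows diffusion, shrinking plaques until some are too small to count, which can lower the apparent titer severalfold. Your colleagues probably used something near 7.5 g/L already, or have phages that are less sensitive to it.

Test it with one overnight experiment. Using the same culture, phage dilution, overlay volume and batch of bases, pour duplicate SOP overlays at 2, 3, 4, 5 and 7.5 g/L, plus your old mixture. Use ordinary agar throughout, as agarose can keep plaques small even when dilute. If size and count return at 3 to 4 g/L and match the old mixture, you have your answer and a figure for the meeting.

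If only the old mixture works, look next at cell number, since a heavier lawn also shrinks plaques, and then at temperature, since your broth may have cooled the agar below 50 °C. You can cover both in the same run by adding plates with 30 µL of cells and with agar held at 45 °C. After that, compare the broth recipes.

Ask for the SOP to list agar concentration by phage. For yours, choose one that sets reliably and where further softening no longer raises the count, probably about 3 g/L, and redo any important titers measured since the switch. Let the softer overlays set for 30 minutes before moving them, longer at 2 g/L, and incubate lid-up if they could slip.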